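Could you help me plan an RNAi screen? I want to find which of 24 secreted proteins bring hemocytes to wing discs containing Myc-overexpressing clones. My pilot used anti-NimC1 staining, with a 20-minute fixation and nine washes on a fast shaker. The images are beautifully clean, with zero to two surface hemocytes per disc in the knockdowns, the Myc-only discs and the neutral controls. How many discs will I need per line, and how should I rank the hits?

Hold the screen until your positive control works. Nearly bare Myc-only discs suggest that the shaker stripped the recruited cells, although short fixation may contribute. More discs will not repair that. Skipping washes would leave a variable crowd of loose hemocytes.

1. Cross in a nuclear hemocyte reporter that is independent of your clone driver.
2. Fix for 30 minutes in 4% paraformaldehyde at room temperature.
3. Mount neutral and Myc-only discs after zero through five 10-minute washes in PBS with 0.1% Tween-20, rotating gently. If you keep the antibody, test its entire protocol against the reporter.
4. Plot the counts. Select the point, probably three or four washes, where neutral discs are uniformly low and Myc discs retain cells. That retention gap is your readout. Other labs' experience is mixed, so confirm that it exists.
5. Lock the protocol, and use its variance to calculate sample size.
6. Screen fresh discs with both controls in every batch. Rank lines by (Myc mean − knockdown mean)/(Myc mean − neutral mean), and retest hits.

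Report wash-resistant hemocytes, stating wash number, duration and agitation.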